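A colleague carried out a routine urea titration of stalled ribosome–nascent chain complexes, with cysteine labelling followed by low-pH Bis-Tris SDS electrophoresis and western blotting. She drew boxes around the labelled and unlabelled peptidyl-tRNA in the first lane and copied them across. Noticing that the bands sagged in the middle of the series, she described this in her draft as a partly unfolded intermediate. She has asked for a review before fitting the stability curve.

The draft would claim an intermediate without evidence and fit intensities from boxes that may miss part of each band. Peptidyl-tRNA can run faster following incubation at intermediate urea concentrations, even though it is loaded in SDS. This behaviour depends on the tRNA, so the sag cannot be taken as protein unfolding or cleavage.

She should repeat the series without labelling reagent, digest a portion of each incubated sample with RNase A, and run the pairs together. If the digests form a straight row at the free-chain position, she should drop the claim. If they do not, incomplete digestion, proteolysis and gel distortion need checking. This control matters because the shift has been characterised in only one protein system. She should also avoid asserting that RNA structure or ribosome disassembly causes it, as neither is established.

Her existing blot is probably usable if the species are resolved and unsaturated. She can redraw the boxes lane by lane, recalculate labelled/(labelled + unlabelled), and fit the points below about 3 M urea, with the denaturant dependence fixed at the isolated domain's value.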